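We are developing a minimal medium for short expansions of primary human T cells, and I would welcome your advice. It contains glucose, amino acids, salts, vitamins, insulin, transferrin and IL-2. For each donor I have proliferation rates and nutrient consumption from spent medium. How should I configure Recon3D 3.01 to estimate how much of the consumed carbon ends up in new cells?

The usual approach is to restrict uptake to the recipe and then reopen sinks until growth returns, but that would corrupt your carbon budget. The triglyceride sink rescues growth by importing material your cells never received. It conceals the model's inability to synthesise Rtotal, Rtotal2 and Rtotal3, the stand-ins for membrane acyl chains.

Keep all sinks and demands shut instead. Admit just oxygen and your ingredients, using measured rates where possible, and retain the standard secretion bounds. Create a reversible cytosolic reaction that turns one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Follow it with Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Measured T cell fatty acid proportions are preferable, provided CoA still balances.

Maximise a temporary demand for each acyl-CoA, because any blocked one stops the reaction. In particular, your octadecadienoyl species must not depend on linoleate. Establish that phospholipids and biomass now form, and that a model denied all uptake produces no carbon or ATP. You can then calculate the budget, remembering that the patch does not establish true lipid fluxes.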